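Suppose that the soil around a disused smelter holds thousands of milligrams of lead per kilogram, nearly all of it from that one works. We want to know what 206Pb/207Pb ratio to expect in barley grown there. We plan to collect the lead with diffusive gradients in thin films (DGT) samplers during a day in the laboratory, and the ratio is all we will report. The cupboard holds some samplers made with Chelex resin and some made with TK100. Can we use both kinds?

The choice of resin matters when the amount of Pb is the answer. In heavily contaminated soil, TK100 reads roughly three to ten times higher than Chelex, probably because it acidifies the adjacent soil and frees sorbed Pb, although method or run differences may contribute. For resupply, one would start with Chelex and check both in a known Pb solution before faulting TK100. To see whether an isotope ratio is affected, follow the lead from soil to instrument.

1. Each isotope diffuses across a layer of thickness Δg, through a window of area A, for a time t. The resin accumulates an amount m = cDAt/Δg, where D is the diffusion coefficient and c is that isotope's average concentration at the sampler face.

2. Elution recovers a fraction fe, so the eluate concentration is ce = fe·m/(Vlayer + Veluate), where the volumes are those of the resin layer and the eluate.

3. Divide the expression for 206Pb by that for 207Pb. The area, time, thickness and volumes cancel exactly. We assume that the two isotopes diffuse and elute practically alike, so D and fe cancel too. This leaves ce(206)/ce(207) = c(206)/c(207).

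4. Now let one resin draw k times as much Pb from the soil. We assume that the extra Pb has the same isotopic makeup as the rest. The ratio becomes k·c(206)/[k·c(207)], and k drops out whether it is three or ten.

5. That last assumption needs checking where sources are mixed, because the extra Pb could have a different origin. Here, nearly all the lead came from one smelter.

The algebra fits the known behaviour of the resins: in heavily contaminated soil, both match crop Pb isotope ratios even while their concentrations disagree. Use either kind of sampler, and take its ratio at face value as the one to expect in the barley.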